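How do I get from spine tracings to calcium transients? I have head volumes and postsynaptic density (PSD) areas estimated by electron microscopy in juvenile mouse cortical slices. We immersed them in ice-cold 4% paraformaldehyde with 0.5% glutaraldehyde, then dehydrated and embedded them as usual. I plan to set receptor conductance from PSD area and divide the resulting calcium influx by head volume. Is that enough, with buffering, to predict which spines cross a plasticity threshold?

Correct the volumes first. With your preparation, heads can end up much smaller than in high-pressure-frozen tissue while PSDs stay the same. You would be putting the right influx into too little cytoplasm, making concentration changes nearly twice as large and pushing too many spines over threshold.

As a first pass, multiply head volumes by 1.81, diameters by 1.22 and the head membrane area used for pumps by 1.49. Keep PSD areas as traced, and do not extend these factors to necks. Enlarging the entire spine would add about half again to your conductances.

Not every lab sees this shrinkage, so test it on your protocol. Send tissue from the same mice through both fixation and high-pressure freezing with freeze-substitution, and measure around 300 random profiles from each. Fit the head area multiplier k by minimizing χ² between the distributions, check the overlap, and use k^1.5 for volume. Examine PSD lengths on their own. Finally, simulate both raw and corrected geometry to see which threshold crossings survive.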